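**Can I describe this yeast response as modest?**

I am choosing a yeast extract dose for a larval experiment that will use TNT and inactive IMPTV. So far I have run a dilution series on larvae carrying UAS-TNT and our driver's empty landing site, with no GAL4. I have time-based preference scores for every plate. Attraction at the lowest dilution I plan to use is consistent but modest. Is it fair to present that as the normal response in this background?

**Best answer:** Most people would average the plates at that dose and call the result normal attraction, and here that is correct.

The reading becomes unsafe when the reference larvae have a driver expressing IMPTV. Although that protein cannot cut synaptobrevin, it can dampen a response to somewhere between the non-expressing and silenced levels. A modest score could then reflect impaired larvae, and you might wrongly blame the stimulus.

Your larvae have an empty landing site and no GAL4, so nothing is driving either toxin. They are already the right animals for measuring normal behavior.

Go ahead and score each plate as (time on yeast − time on control)/total time. Plot the mean and confidence interval at each dose, counting plates as replicates, and state the genotype in the legend. You can describe normal attraction as modest at that dose under your conditions, with no correction. Then choose your working dose from the curve as planned, and keep this same genotype as the baseline when the silencing experiment begins.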